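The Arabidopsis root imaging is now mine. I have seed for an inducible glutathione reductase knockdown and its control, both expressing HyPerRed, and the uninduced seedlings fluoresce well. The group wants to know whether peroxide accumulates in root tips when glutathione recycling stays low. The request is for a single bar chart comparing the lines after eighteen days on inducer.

Bright uninduced seedlings tell me little about whether the sensor will survive eighteen days of disturbed antioxidant metabolism. It might fade much more in the knockdown than in equally old controls, and my chart would then show less peroxide in the stressed roots. That concern rests on slim evidence from flies, so I will find out whether it applies here.

I will sample both lines on days five, ten and eighteen, alongside roots with no sensor. Each time, I will permeabilize some tips and look for brightening with 600 µM peroxide, followed by a decline with 10 mM pyruvate. Those doses may need changing for plants, and pH needs its own check. A day goes on the chart only if both lines stand above background and respond. For dark roots, I will write "unmeasurable" and give the number per line.

I must also sow extra plates now. On day eighteen, I will fix those roots and measure 4-hydroxynonenal staining relative to a stable reference stain. I will label that panel as lipid damage.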